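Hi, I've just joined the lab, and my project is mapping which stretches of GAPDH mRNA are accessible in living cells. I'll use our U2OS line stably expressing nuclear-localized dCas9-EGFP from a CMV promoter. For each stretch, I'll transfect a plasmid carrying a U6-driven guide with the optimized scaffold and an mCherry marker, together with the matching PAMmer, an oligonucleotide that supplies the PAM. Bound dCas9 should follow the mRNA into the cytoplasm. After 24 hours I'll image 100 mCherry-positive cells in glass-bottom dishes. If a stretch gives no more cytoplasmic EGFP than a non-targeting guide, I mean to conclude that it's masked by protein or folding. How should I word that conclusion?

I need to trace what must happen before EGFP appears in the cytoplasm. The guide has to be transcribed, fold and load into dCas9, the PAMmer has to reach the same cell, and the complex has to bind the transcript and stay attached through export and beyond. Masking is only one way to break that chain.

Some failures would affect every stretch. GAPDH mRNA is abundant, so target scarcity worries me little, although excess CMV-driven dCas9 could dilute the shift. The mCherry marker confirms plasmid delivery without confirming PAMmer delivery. I have been assuming, though, that once everything arrives there is enough guide to load the protein. Is there any reason those amounts should match? The cells already hold a pool of CMV-driven dCas9, and I am asking one U6 cassette per plasmid to supply it. If that falls short, most of the EGFP cannot target anything, even with perfect PAMmer delivery. A positive control built the same way might fail too, without telling me why.

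Reasoning takes me as far as that suspicion. It took experiments to show, on evidence that is still limited, that one cassette can leave an accessible, abundant transcript invisible, and that three to six tandem cassettes generally improve the signal. Varying only the cassette number for one site is the small test that would expose this and separate it from a delivery problem.

I would write: "No signal was detected, but guide supply relative to dCas9 may be limiting, so this result says nothing reliable about masking." I would move to six cassettes per plasmid, and confirm a gain over one cassette at a pilot site before mapping.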